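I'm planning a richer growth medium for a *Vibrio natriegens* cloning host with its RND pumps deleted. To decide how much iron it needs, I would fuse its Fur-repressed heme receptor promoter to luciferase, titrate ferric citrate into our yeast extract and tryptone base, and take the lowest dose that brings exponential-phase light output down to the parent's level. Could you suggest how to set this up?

Light from that fusion reflects every regulator acting on the promoter. In *V. cholerae* without RND pumps, the heme receptor gene *hutA* rises in rich medium through the envelope stress regulator CpxR, perhaps because retained siderophore removes iron from respiratory proteins. Other Fur targets show no clear change. Iron at 500 µM turns off Cpx in that mutant, so if your host is similar, a tidy titration could simply locate the dose that silences Cpx.

Before titrating, measure the receptor, three other Fur targets and *cpxP* in host and parent in the base medium. Check the Fur targets' responsiveness with an hour of dipyridyl, initially around 130 µM. Then assay any elevated target in host, parent and a *cpxR* deletion of each.

If several targets are up, investigate iron limitation by titrating against the whole panel and growth rate. If the others respond to chelator but are otherwise flat, and the receptor's rise needs *cpxR*, retire the fusion as an iron gauge and choose the medium by growth and the remaining markers.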